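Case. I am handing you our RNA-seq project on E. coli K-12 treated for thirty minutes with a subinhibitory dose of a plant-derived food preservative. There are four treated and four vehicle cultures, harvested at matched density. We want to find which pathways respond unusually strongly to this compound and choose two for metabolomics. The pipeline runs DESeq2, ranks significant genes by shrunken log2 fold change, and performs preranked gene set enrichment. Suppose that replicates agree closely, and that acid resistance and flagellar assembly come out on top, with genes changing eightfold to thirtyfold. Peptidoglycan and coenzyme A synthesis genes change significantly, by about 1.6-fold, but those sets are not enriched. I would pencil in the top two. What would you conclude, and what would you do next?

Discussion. A pathway tops this list because its genes have large fold changes. Each fold change depends both on how hard the compound pushes a regulator and on how far that regulator can move its targets. The project asks what is unusual about this compound, but the ranking could change through that second factor alone.

Noise is an unlikely explanation with four closely agreeing replicates. Vehicle controls account for the solvent, and matched density removes the obvious growth phase difference. Shrinkage will hardly distort well measured genes. I believe the changes themselves.

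Experimental evidence in E. coli, though limited, makes me doubt their distinctiveness. Acid resistance and flagellar genes sit under amplifying regulatory cascades and swing enormously across many mild stresses and growth changes. Thirtyfold may be ordinary for them. Peptidoglycan and coenzyme A synthesis are essential, and their transcripts generally move within a much narrower range, so 1.6-fold might be exceptional. Enrichment on fold change would bury that, because it compares each gene with other genes and never with its own usual behaviour.

Would ranking by the Wald statistic fix this? It scales by uncertainty among replicates, which tells me how reliably a gene moved here, but nothing about how readily it moves under other treatments. Nor can I simply promote the two quieter pathways, since a slight slowing of growth might explain their shifts. I need a reference across conditions, and public K-12 expression compendia can provide one without new cultures.

I conclude that acid resistance and flagellar assembly respond strongly, with a substantial risk that both responses are generic. Before booking metabolomics, I will assemble treatment versus control contrasts from uniformly processed public data, favouring short, mild stresses. I will score each gene's change against its own distribution across those contrasts, then rerun enrichment on all adequately expressed genes, significant or not.

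I expect the current leaders to fall, though I am much less sure that peptidoglycan and coenzyme A will replace them. The two metabolomics slots go to the pathways that lead that recalibrated ranking.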